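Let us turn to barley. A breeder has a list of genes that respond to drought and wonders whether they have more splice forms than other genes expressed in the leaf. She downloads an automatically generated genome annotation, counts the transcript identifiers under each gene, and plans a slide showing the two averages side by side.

Before she averages anything, she should tabulate the counts across the entire annotation and see how they end. Software may keep only so many transcripts per gene, which usually shrinks differences between groups. An abrupt stop, especially with a pile-up, suggests such a limit, and the last value then means "this many or more". In that case, she reports each group's share at that value and removes those genes from both averages, which now describe only genes below it. If the counts trail away smoothly, she keeps them all.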